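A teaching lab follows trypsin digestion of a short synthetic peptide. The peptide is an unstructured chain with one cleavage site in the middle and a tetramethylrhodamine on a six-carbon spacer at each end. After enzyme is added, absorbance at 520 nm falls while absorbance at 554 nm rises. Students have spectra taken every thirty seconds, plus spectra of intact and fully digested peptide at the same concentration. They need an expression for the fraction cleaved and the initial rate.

Begin with the origin of the two bands. An isolated rhodamine absorbs most strongly near 554 nm, whereas a face-to-face pair, called an H-dimer, absorbs near 520 nm. Pairing requires both proximity and freedom to align. When dyes sit on very short tethers in a rigid protein bundle, loosening can increase pairing even as the sites separate, and spacing must then be read from homo-FRET anisotropy.

Here the dyes hang from flexible spacers on an unstructured chain, so they can already align. Cleavage puts them on separate fragments that diffuse apart. Loss of the dimer band therefore means cleavage, and the ordinary absorbance analysis applies.

1. Let c be the starting peptide concentration, l the path length and f the fraction cleaved. Intact peptide has concentration c(1 − f), and pairs of fragments have concentration cf.

2. Absorbances add, so at either wavelength A = lc[(1 − f)ε_intact + f·ε_cut], where ε_cut counts both fragments. Intact molecules need not all be stacked, because ε_intact averages over their conformations.

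3. Define D = A554 − A520. This difference combines both spectral changes, cancels a flat baseline offset and remains linear in f, which a ratio of the bands would not.

4. Call the intact reference value D0 and the digested value D1. Substitution gives D(t) = (1 − f)D0 + f·D1.

5. Rearrange to obtain f(t) = [D(t) − D0]/(D1 − D0). The extinction coefficients and path length have dropped out.

6. Plot f against time and fit a line over roughly the first tenth of the reaction. The initial rate is v0 = c·df/dt. If too few points fall in that range, repeat with less enzyme.

Keep buffer and temperature the same for samples and references, and keep absorbance below about 1. The spectra already collected supply everything this calculation requires.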